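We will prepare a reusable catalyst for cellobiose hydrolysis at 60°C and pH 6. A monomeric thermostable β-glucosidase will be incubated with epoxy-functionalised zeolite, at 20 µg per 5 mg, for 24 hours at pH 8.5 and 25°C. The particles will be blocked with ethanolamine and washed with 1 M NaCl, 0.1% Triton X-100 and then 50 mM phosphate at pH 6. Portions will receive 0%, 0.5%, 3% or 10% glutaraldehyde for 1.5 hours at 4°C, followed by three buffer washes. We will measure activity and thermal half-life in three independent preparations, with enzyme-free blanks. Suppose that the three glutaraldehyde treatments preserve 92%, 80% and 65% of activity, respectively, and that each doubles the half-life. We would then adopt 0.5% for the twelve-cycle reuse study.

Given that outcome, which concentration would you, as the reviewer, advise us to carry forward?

A half-life measured on particles reflects both enzyme that unfolds and enzyme that leaves the support, so an apparent doubling could simply mean that glutaraldehyde holds loosely adsorbed protein in place. That would matter here, because a light treatment might hold through one heating test and fail over twelve cycles. However, a day on epoxy groups at pH 8.5 should allow covalent attachment, and the salt and detergent washes should remove most protein held only by charge or hydrophobic contact. The enzyme is also monomeric, so there are no unattached subunits that would need heavier crosslinking to retain them.

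Slow substrate diffusion can also imitate stability, since a particle with excess enzyme can lose some of it with little change in rate. Your loading is only 4 mg per gram, and the protein is too large to enter ordinary zeolite micropores, so it should sit on accessible surfaces. If glutaraldehyde were building a diffusion barrier, I would expect the apparent half-life to keep rising with concentration, whereas it stays level across a twentyfold range. Nor is the benefit likely to come from destroying a fragile fraction and leaving the hardier molecules, because the full gain appears when only 8% of activity has been lost.

Residual aldehyde could disturb the detection of glucose, but three washes should remove most free reagent, and the enzyme-free blanks would reveal any signal from the particles themselves. Such interference should also be smallest at the lowest dose.

The simplest reading is that the useful stabilisation is complete by 0.5%, and that further reagent mainly modifies the protein at the expense of catalysis. With equal half-lives, cumulative output should scale with starting activity, giving 0.5% an advantage of about 15% over the 3% treatment and about 40% over the 10% treatment. Even if the smaller gap proved to be within the variation among your three preparations, nothing would favour the higher dose. Durability under repeated handling is what the reuse study itself will establish.

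I am confident in your choice on these results, and I advise carrying 0.5% glutaraldehyde forward as planned.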